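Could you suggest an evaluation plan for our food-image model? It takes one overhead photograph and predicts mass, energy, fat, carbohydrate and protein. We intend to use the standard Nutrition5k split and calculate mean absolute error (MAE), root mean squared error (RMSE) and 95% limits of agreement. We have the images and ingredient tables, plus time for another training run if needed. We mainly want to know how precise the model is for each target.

Spend your first effort on the ingredient tables. In Nutrition5k, grossly overstated weights affect less than 1% of test dishes, but they inflate errors for mass, energy and fat and can multiply the width of those agreement limits by as much as ten. Carbohydrate suffers less, and protein MAE generally isn't inflated.

Your model will predict a normal portion for such a dish and be charged with an enormous miss. For k misses of size E among n dishes, MAE increases by around kE/n and residual variance by around kE²/n. That is why RMSE and the limits take most of the damage.

I would proceed in this order.

1. Freeze one set of predictions, and keep it from whoever reviews the labels.
2. Examine the extremes of all five targets for physically impossible values.
3. Search the ingredient rows for unusual weights, and check that they add up to each dish's stated mass. Take particular care here, because a dish can have a sensible mass while one ingredient and the nutrient totals are badly wrong.
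4. Compare flagged records with their photographs, and amend gross weight errors in a copy of the labels. Don't alter or remove a dish merely because the model misses it. A complex salad can be correctly labelled and still be difficult.
5. Rebuild the mass and all nutrient totals for each amended dish.
6. Take the differences d = prediction − reference under each label set. MAE is the mean of |d|, RMSE is the square root of the mean of d², and the limits are mean(d) ± 1.96 × SD(d).

You don't need the extra training run for this comparison. If you do retrain on amended labels, a small gain may partly come from retraining itself or from variation between runs.

Base your statement of precision on the corrected scores, and list the original scores beside them for comparison with earlier work, noting how many dishes you amended.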